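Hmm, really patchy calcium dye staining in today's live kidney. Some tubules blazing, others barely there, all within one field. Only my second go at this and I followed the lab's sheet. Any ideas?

It's probably normal variation between segments, which take up and retain AM dyes very differently, so you may have done nothing wrong.

1. Compare the staining with autofluorescence, which is strongest in proximal tubules. If brightness follows tubule type, measure each loaded tubule against its own baseline. Rhod-2 AM injected under the capsule loads proximal tubules but barely labels collecting ducts, probably through poor access. If you need those, deliver it by micropuncture into a distal tubule or the adjacent interstitium.
2. If brightness fades with depth or across the field, flatten the kidney gently and image just beneath the capsule.
3. If you see bright specks, remake the dye in dry DMSO with Pluronic and mix thoroughly just before use.
4. If blazing cells are swollen or blebbing, or capillary flow is sluggish, exclude that area and reduce handling and pressure.

Next time, take an image before loading and finish with ATP. Dim tubules that respond are usable, while poor responses throughout call for fresh dye and longer loading.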